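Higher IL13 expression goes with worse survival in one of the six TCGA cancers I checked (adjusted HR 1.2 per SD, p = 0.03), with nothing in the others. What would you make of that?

My best bet is chance. If IL13 had no relationship with survival anywhere, six independent tests would give you at least one p value this small about 17% of the time. Your Bonferroni-corrected p is 0.18, and the evidence is weaker still if you also tried other genes, endpoints or cutoffs.

Nor does it show that this cancer differs from the others. Your 95% confidence interval is roughly 1.02 to 1.41, which probably overlaps most of theirs. Put all six estimates on a forest plot and test for heterogeneity. If they all lean the same way, a small shared effect is possible, while scatter around 1 fits noise.

The quickest useful check is the raw counts, because IL13 is barely detected in most bulk tumors. If most samples have zero to a few reads, a handful of patients can drive a per-SD hazard ratio. Refit as detected versus undetected, accounting for sequencing depth, and see whether the original estimate survives dropping the few highest samples. If expression is measurable, add tumor purity or an immune score, plus subtype, since IL13 may just mark the immune cells present.

With so few reads, patient rankings may also depend on the pipeline. Get both the GDC STAR and legacy RSEM values from UCSC Xena, check their correlation, and fit the same per-SD model to the same patients. Report both, keeping your original as primary, and call the result sensitive to processing if the conclusions differ.

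If it holds up and you had a prior reason to care about this cancer, test it once in an independent cohort with the model and direction fixed beforehand. You would need about 240 deaths for 80% power at a hazard ratio of 1.2 per SD, and probably more, since the best of six estimates tends to be inflated. If IL13 is too sparse to measure, a predefined IL-13 response signature, with genes such as CCL26, POSTN and ALOX15, is a more practical readout, though it also reflects IL-4 and stromal content.

Without that prior reason, I'd report all six results, describe this one as a nominal association that did not survive correction for multiple testing, and move on.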